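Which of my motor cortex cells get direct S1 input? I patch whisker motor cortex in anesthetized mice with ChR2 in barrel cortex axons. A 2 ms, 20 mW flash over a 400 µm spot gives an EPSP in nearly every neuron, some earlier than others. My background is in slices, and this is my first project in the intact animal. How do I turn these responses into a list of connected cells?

Record baseline onsets, then apply 1 mM tetrodotoxin (TTX) to the craniotomy, by itself. Once injected current fails to trigger spikes, flash again. Cells that still respond are connected, and the rest have no detectable direct input.

Two slice habits will mislead you. The first is adding 4-AP. At your light power, monosynaptic EPSPs survive TTX in vivo while relayed ones vanish, so that convulsant is unnecessary. The second is using micromolar TTX, which might leave deep cells firing and make relayed input look direct. The lowest adequate dose has not been established.

After about 15 cells, plot the pre-drug latencies by outcome and pick the best dividing line, probably near 5 ms. You can then sort new cells without drugs, provided you keep the same light. If the groups overlap much, stay with TTX.

As controls, abolish a few surviving responses with topical 20 mM NBQX plus 30 mM AP5, and look for labeled somata in motor cortex. Your connected cells should also favor the superficial layers.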